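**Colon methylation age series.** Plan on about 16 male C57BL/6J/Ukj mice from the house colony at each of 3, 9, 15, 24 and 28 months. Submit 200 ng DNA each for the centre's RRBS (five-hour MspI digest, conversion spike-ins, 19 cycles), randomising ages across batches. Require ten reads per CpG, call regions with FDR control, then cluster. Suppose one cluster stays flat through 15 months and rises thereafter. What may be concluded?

Let's draw what we'd have: three level points, then higher values at 24 and 28 months, each from different mice. Could the assay produce that shape? Nineteen cycles can amplify a few molecules into many reads, so ten reads need not mean ten independent observations. But we're averaging over regions and about 16 animals per age. To manufacture a rise, amplification or conversion errors would have to track age, which randomised batches and spike-ins make unlikely.

Next we ask what was sampled. Colon contains epithelium, muscle, stroma and immune cells, and their proportions can change in old animals. If a cell type gains ten percentage points of the mixture and differs from the rest by 50 points in methylation, we get a five-point rise without any cell changing. That is plausible for a modest rise, though much less so for one of several tens of points. The tissue-level result would remain real either way.

We also see only survivors at the oldest ages. For selection alone to explain the rise, highly methylated mice would already have to be present in the younger groups. Individual values will show whether they are, and appreciable attrition matters most at 28 months.

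We can conclude that these regions show a nonlinear, late-life methylation gain in bulk colon from males of this colony, first evident between 15 and 24 months. That nine-month gap leaves abrupt and gradual onset indistinguishable. Claiming a change within cells would need sorted cells or composition estimates, and claiming an ageing programme would need functional evidence.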